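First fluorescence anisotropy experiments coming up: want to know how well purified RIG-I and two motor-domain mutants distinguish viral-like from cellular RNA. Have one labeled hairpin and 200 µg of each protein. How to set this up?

I'd measure direct binding to your hairpin, then compete it off with unlabeled RNAs, with and without ATP. Competition lets one probe report on many RNAs, and ATP matters because motor mutants may bind normally yet fail to release self RNA. In cells, abundant host RNA may then crowd out viral RNA, so tight triphosphate binding alone doesn't establish selectivity.

1. Check the probe. Ideally it has a blunt 5' triphosphate end, a 10 to 14 base pair stem and the dye in the loop. A 5' dye blocks the end RIG-I recognizes.

2. Start with 1 to 2 nM probe in 20 µL in black, low-binding 384-well plates. Use 25 mM HEPES pH 7.5, 150 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.01% Tween-20. Heat and snap-cool the hairpin before adding magnesium.

3. Pilot with wild type, using sixteen twofold dilutions from 1 µM, plus probe-only and buffer wells. Read at 30 and 60 minutes to confirm equilibrium, and check that total fluorescence stays constant. Each curve uses about 5 µg, so budget for roughly thirty per protein and freeze single-use aliquots.

4. Fit with the quadratic binding equation. Triphosphate binding can be subnanomolar, so a Kd well below the probe concentration is only an upper limit. More salt will weaken it into range.

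5. For competition, use enough protein to bind 50 to 70% of the probe, adding it last. Compare matched hairpins with triphosphate, hydroxyl and, if affordable, cap 1 ends, the best mimic of cellular mRNA. Include one with unpaired, forked ends to mimic rRNA stems, since hydrolysis clears RIG-I from these and blunt ends can mask a release defect. Titrate up to about 10 µM and fit an exact competition model.

6. Repeat with 2 mM ATP, aiming for three independent runs. Report selectivity as the Kd for self-like RNA divided by that for triphosphate RNA.

If the mutants look like wild type, add a large excess of unlabeled hairpin to preformed complexes and follow dissociation with and without ATP, ideally also with a labeled forked hairpin. Off-rates can reveal proofreading defects that titrations miss, and they use very little protein.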